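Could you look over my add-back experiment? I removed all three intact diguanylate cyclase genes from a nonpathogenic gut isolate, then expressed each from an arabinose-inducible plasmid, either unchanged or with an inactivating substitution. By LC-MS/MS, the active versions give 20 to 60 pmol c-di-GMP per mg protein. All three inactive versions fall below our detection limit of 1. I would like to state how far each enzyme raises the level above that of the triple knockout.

Your enzymes produce c-di-GMP, but the knockout's baseline is still undetermined. Expressing a dead cyclase can erase the measurable pool of a knockout that otherwise sits near wild type. Labs disagree on this effect, so test your isolate.

1. Most importantly, add the knockout carrying empty vector. Run it beside your six strains and wild type with empty vector, matching arabinose, antibiotic and growth phase.
2. Subtract the empty-vector knockout from each active strain to get the rise you want. The same subtraction for inactive strains reveals suppression. Enter nondetects as less than 1.
3. If the knockout retains c-di-GMP, look for cyclase pseudogenes with a complete catalytic domain after the stop or frameshift. Express each through to its intact ortholog's stop codon, tagged at both ends, against empty-vector and domain-deleted controls. Delete positives from the knockout and compare with the immediate parent.
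4. Confirm with a riboswitch reporter at several times and in different media.

If the empty-vector knockout is also below 1, report no detectable accumulation under these conditions and give that limit.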